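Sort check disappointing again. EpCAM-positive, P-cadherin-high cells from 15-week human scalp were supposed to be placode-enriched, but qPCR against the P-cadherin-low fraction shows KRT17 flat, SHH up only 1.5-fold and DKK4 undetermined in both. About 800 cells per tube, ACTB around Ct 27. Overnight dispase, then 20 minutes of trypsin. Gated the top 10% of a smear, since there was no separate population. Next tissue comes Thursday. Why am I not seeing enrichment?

Two of your three markers would miss even a good sort. Unlike in mouse, human placodes aren't enriched for KRT17, and DKK4 is essentially undetectable in them without culture. Replace both with EDAR and FGF20, and add LHX2 and CDH3 itself.

That leaves the weak SHH enrichment, most likely because your gate holds mainly ordinary basal cells. They also express P-cadherin, and placode cells are rare, so the top 10% of a smear may mostly select larger cells. Trypsin could be making this worse.

- The gate may be too broad. Take the top 2 to 3% of live, single, CD49f-positive epithelial cells and compare with basal cells of similar scatter. Keep the EpCAM gate generous.
- Follicles may be staying in the dermis. By 15 weeks, many scalp follicles are germs or pegs, which can snap off during peeling. Inspect both layers, and digest the dermis with collagenase if the buds are there.
- Trypsin may be stripping P-cadherin, especially with EDTA, since calcium protects cadherins. Try about 10 minutes of EDTA-free trypsin with 1 to 2 mM calcium, pipette well because cells will clump more, and keep EDTA out of the staining buffer.
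- The qPCR is near its limit. With ACTB at 27, a transcript a few hundredfold rarer will drop out, and 1.5-fold SHH may be noise. Sort straight into lysis buffer and add 12 to 14 cycles of targeted preamplification.

Before Thursday, test the primers on whole fetal skin cDNA and run CDH3 and EDAR on any leftover sorted material. Flat CDH3 suggests the stain or gate isn't separating cells, while enriched CDH3 without SHH or EDAR points to basal dilution or missing follicles.

On Thursday, fix a small piece for P-cadherin staining, check the peel, and split the epidermis between old and new digests, with a fluorescence-minus-one control. Collect the top 3%, the next 10% and a low fraction to look for a trend. If there is still none, microdissect bud-bearing and interfollicular epidermis, or run single-cell RNA sequencing on all basal cells.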